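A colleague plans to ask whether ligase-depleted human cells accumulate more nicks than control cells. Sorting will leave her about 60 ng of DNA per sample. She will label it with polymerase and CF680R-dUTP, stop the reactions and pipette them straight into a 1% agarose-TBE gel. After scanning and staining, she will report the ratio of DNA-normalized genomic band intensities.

The dye suits this plan, since CF680R's brightness makes it the first to try below 100 ng. The loading step needs to change. CF680R-dUTP has consistently carried fluorescent impurities in the limited bench work behind this advice, and some travel with genomic DNA. She could see a convincing band without any incorporation. Background shared by both groups would shrink the apparent effect of depletion, and dividing by DNA would not remove it.

She should put each stopped reaction through a P30 gel-filtration spin column. Her planned normalization will account for DNA lost there.

The impurities' share of the signal isn't established, so she needs to see her own background. For each dye batch, she should run an unpurified mixture of DNA and the usual dye, with polymerase omitted, alongside her weakest sample. An identical mixture taken through the column will test the cleanup.

Should background survive, another batch or dye is worth trying. She can proceed once the cleaned control is negligible and her weakest 60 ng sample stands clearly above it.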